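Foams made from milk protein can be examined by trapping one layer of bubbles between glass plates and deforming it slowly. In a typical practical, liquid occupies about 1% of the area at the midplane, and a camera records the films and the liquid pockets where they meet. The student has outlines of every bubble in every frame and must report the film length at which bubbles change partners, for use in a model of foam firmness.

Measure this length from the movies before accepting a geometric estimate. Geometry assumes that a film shortens smoothly until its two pockets meet, with their centers 2.0√((1−φ)/ρ) apart for gas fraction φ and ρ bubbles per area. In dense, confined emulsions, however, a contact can vanish suddenly with about one pocket width of flat film remaining, even without adhesion. If bubbles do likewise, the estimate is roughly half what it should be, and the modeled foam will yield too late.

For many exchanges, plot flat length, pocket width and pocket center separation against time. Mark where gradual shortening turns into rapid collapse, and report the lengths there. The center separation is the one that corresponds to a vertex model's cutoff. Repeat at other frame rates and deformation rates, since a last snapshot gives only an order of magnitude. Then check that the model yields at the same bubble elongation as the real foam.

The evidence for early collapse comes from a single emulsion system. For a foam, one pocket width is only a first guess and needs its own calibration.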